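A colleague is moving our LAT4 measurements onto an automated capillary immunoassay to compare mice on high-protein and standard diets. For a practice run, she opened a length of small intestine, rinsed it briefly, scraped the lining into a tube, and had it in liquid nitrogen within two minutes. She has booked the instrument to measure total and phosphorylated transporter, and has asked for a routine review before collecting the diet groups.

The collection step should change before she continues. Her speed does not guarantee intact LAT4, since a scrape probably tears cells and blends them with mucus and pancreatic proteases. Capillaries need full-length protein just as gels do, and she could end up with no usable peak for either diet.

I recommend harvesting whole villi instead. She should lift the mucus off with a coverslip, sparing the lining, and give small pieces three hard 10-second shakes, each in 20 mL of fresh PBS without calcium or magnesium. Half an hour of slow rotation in 2 mM EDTA then loosens the epithelium. After replacing that liquid with PBS, she can free the villi by inversion, spin them down, and rinse them before lysis and membrane preparation. Everything belongs at 0–4°C, with protease and phosphatase inhibitors added at collection and lysis. Phosphorylation changes can still be seen after this longer procedure.

My advice rests on limited experience with conventional blots. She can check it by running villi beside her practice sample and comparing full-length and smaller peaks, ideally with a knockout control.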